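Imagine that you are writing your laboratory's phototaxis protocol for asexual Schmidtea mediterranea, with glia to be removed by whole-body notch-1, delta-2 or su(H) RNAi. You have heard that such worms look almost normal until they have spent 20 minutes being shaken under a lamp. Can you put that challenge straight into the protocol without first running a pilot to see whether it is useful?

Yes, you can. These are the very animals in which it works. Rested, they get to the dark side in two to three minutes, just behind controls. Challenged, they are delayed or still have not arrived at five minutes, while controls carry on normally. Leave the challenge out and you miss most of what is wrong.

So here is your protocol. First, place rested worms from each group at the center of a covered gradient, and write down their positions once a minute for five minutes. Next, move both groups to an orbital shaker set between 50 and 100 rpm. Shine an LED directly on them from 25 to 30 centimeters, and leave them for the whole 20 minutes. Use a thermometer to make sure that you are not heating the water. Then assay them again, keeping the transfer short and identical for every dish. Have some worms skip the shaker and lamp but take both tests, so that you can see what repetition does.

Now for the analysis. The midpoint represents chance, and you can test mean positions against it with Bonferroni-corrected one-sample t-tests. Skip time zero, since you put the worms there yourself. But one group beating chance while another does not is no proof that they differ. You must compare their before-to-after changes directly, with the worms that never arrived still included. Look at speed and heading too, because a slow worm and a lost worm have different problems.

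Finally, verify that the glia are gone. Their absence is the best bet for the cause, though these genes are also expressed elsewhere, and a firm attribution needs evidence that does not rely on Notch. The assay exposes the defect either way, so write in the full challenge, with light and shaking together.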